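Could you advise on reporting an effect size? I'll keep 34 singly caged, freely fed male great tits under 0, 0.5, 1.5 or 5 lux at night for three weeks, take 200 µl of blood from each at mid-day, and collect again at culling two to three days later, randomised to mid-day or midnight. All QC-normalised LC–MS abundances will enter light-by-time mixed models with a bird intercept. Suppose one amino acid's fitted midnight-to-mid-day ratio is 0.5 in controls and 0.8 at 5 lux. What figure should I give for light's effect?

Every midnight sample is a second bleed, whereas about two thirds of the mid-day samples are first bleeds. Taking 200 µl from a bird of roughly 18 g removes some 10–15% of its blood, and recovery will be incomplete after two or three days. Your 0.5 and 0.8 could therefore each mix time of day with the aftermath of sampling.

Light's effect, however, is the comparison between those ratios, and every light group follows the same schedule. If bleeding multiplies the amino acid's abundance by a common factor, that factor cancels. Bias would require light to alter the response to bleeding itself appreciably. Adding sampling occasion to the model, which your mid-day culls allow, will correct the individual ratios and should leave their comparison nearly unchanged.

Give the ratio of ratios, 0.8/0.5 = 1.6, with its 95% confidence interval from the interaction on the log scale. With eight or nine birds per light level, expect it to be wide. In words, the midnight-to-mid-day ratio was 60% higher at 5 lux than in darkness.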